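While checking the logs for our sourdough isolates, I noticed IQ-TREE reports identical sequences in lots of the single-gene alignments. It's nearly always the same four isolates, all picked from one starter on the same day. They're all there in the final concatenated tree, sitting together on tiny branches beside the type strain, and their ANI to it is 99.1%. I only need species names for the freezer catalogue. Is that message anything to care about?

No, that message is expected here. Four isolates picked from one starter on the same day are probably the same strain or very close relatives, so many of their genes will be identical. IQ-TREE simply notes this, and any duplicates it sets aside during the search are added back to the tree.

An ANI of 99.1% to the type strain is comfortably above the usual species boundary of 95 to 96%, and your tree agrees. Catalogue all four under that species name, with no rerun needed.

Record the ANI and type strain accession, and mark the four as possibly clonal so that nobody later treats them as independent strains. Check the current name in LPSN before printing labels, since many sourdough lactobacilli moved to new genera in 2020.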